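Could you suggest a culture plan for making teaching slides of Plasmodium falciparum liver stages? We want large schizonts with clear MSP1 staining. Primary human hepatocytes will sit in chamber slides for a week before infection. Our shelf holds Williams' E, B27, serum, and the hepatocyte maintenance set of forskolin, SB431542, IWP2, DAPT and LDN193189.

Reply: That set was assembled to achieve one thing, and you are after another. A combination can excel at its original job while failing at a related one, because effects seen separately need not survive mixing.

These five preserve hepatocyte differentiation, whereas your slides depend on parasite development. Together they offer nothing over B27 medium alone, and probably leave fewer, smaller schizonts for students to find. The reason is unresolved.

Pick a single additive for what it does to the parasite. SB431542, DAPT and IWP2 each help alone, but neither that nor a well-differentiated host predicts the mixture's performance. For size and MSP1, use 0.5 µM IWP2 in serum-free Williams' E plus B27. Begin the day after plating, refresh daily, and resume after the three-hour inoculation. Do not switch infected cultures to conventional serum medium, which erases the benefit. Fix your slides on days five and seven.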